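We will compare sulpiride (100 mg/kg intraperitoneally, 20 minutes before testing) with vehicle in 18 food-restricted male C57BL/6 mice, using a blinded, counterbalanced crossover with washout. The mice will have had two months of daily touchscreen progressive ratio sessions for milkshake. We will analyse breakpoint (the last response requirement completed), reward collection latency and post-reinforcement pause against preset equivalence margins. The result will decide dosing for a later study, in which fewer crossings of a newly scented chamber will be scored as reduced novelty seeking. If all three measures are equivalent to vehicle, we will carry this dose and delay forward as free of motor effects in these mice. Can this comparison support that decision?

The decision requires that a motor effect large enough to reduce chamber crossings would also shift at least one touchscreen measure.

Blinding, counterbalancing and washout address bias and carryover, while preset margins prevent a noisy null result from passing as equivalence. Sulpiride enters the brain slowly, so its effects may still be growing after 20 minutes, but keeping the same delay handles this if both tests cover a similar period. Breakpoint mixes motivation with motor capacity, although that ambiguity would matter mainly if it changed. Collection latency does involve locomotion, so equivalence would argue against gross incapacity.

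The training, food restriction and milkshake remain. They are there to produce stable responding, but they also change what drives movement. After two months of daily sessions, touching the screen and approaching the magazine form a heavily rehearsed, cued sequence performed by a hungry animal. Such actions can become less dependent on dopamine, and strong cues and incentives can elicit normal movement even when self-initiated movement is reduced. Breakpoint and pausing may retain some drug sensitivity, but all three measures come from the same practised routine, so their agreement does not provide three independent checks.

Crossing a scented chamber is untrained, self-paced and earns no food. Reduced spontaneous locomotion is a characteristic consequence of D2 receptor blockade. A mouse could therefore work for and collect milkshake normally, yet cross any chamber less often, whether or not it held a new scent. Whether this dose does so is unmeasured, but that is precisely the effect the later study would score as reduced novelty seeking. Tighter margins or more mice would not close the gap.

The comparison can therefore establish preserved performance on a well-trained task, but it cannot establish that the dose is free of motor effects. Before the dose is carried forward, sulpiride and vehicle should be compared on spontaneous crossings in a familiar, unscented version of the chamber, using the later study's delay, duration and feeding state. Familiarisation should be brief enough that vehicle-treated mice still cross often, leaving room to detect a decrease. The dose should be adopted only if those crossings also fall within a preset equivalence margin.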